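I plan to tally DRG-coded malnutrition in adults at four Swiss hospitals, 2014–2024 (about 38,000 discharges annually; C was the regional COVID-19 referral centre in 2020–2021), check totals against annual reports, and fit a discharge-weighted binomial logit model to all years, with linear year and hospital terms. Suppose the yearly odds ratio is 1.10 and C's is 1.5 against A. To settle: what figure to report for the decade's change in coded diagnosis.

I start with the arithmetic: 2014 to 2024 spans ten yearly steps, so the fitted odds multiply by 1.10 to the tenth power, about 2.6. C's odds ratio of 1.5 describes its level against A and doesn't enter that calculation. Discharge weighting gives the busier hospitals more influence, while the hospital terms stop shifts in their shares from posing as a trend.

What else does the diagnostic label do besides record malnutrition? It can affect reimbursement, so screening, documentation and coding rules could produce much of the rise. That would matter greatly for a claim about patients' nutritional state, but my outcome is the coded diagnosis, and those influences are part of it. Matching annual reports checks my extraction without validating the diagnoses.

Pooling all years also brings in C's COVID-19 patients, who may have been malnourished unusually often. Could they tilt the line? The years 2020 and 2021 lie only one and two years past the midpoint, where they have little leverage. If C supplies roughly a quarter of the information and its odds doubled in both years, the slope would gain roughly 0.25 × 0.69 × 3/110, or 0.005, against a fitted 0.095. That is about 5% on the decade's odds ratio. Such a bump would do more to inflate C's own coefficient.

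Finally, the straight line smooths over any step caused by a coding change. I have no evidence of one large enough to make the summary misleading, and showing the annual proportions will make the shape clear.

I would report a fitted rise of about 2.6-fold in the odds of coded malnutrition from 2014 to 2024, or 10% a year, adjusted for hospital. I would add the interval and the fitted endpoint percentages, since the proportion rises somewhat less than the odds: an illustrative 4% would become about 9.8%.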